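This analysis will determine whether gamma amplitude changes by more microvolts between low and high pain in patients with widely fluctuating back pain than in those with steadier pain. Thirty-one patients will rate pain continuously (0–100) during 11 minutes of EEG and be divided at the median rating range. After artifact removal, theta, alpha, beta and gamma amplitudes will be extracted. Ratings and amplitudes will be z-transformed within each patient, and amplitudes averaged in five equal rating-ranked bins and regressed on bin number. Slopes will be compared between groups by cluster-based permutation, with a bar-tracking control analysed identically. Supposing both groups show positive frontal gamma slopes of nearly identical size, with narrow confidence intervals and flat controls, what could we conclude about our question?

Interpretation depends on the units of the slopes. Z-transformation divides each patient's gamma amplitude by that patient's own standard deviation, so each slope is expressed in standard deviations per rating bin. The bins are ranks, and they run from one to five whether pain varied by five points or fifty. The slope therefore mainly reflects how closely gamma follows pain relative to its overall variability.

This rescaling would be harmless for our comparison if gamma variability in microvolts were the same in both groups. We cannot assume that, because larger pain swings may produce larger gamma swings, which is the very possibility being tested. For illustration, a slope of 0.1 gives a change of 0.4 standard deviations from the lowest to the highest bin. That is 0.08 µV in a patient whose standard deviation is 0.2 µV, but 0.24 µV in one whose standard deviation is 0.6 µV. Identical slopes could thus conceal a threefold difference.

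Narrow confidence intervals would establish only that the standardised slopes are similar, and flat controls would argue against an explanation based on tracking movements. Neither restores the original scale. We will therefore repeat the binning with unstandardised amplitudes and compare each patient's highest-minus-lowest difference between groups.

From the supposed result alone, we could conclude that frontal gamma tracks pain about equally closely in both groups, but not whether it changes by more microvolts in either.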